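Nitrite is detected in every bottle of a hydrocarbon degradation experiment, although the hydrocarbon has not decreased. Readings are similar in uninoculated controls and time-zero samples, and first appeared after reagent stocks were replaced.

The nitrite signal almost certainly comes from one of the new stocks. Its presence at time zero and without inoculum points to either a contaminated assay reagent or nitrite in the medium, and it gives no evidence of hydrocarbon degradation.

Assuming a Griess assay, run fresh ultrapure water, uninoculated medium and a nitrite standard with both the current reagents and an old or independently prepared set. If water turns pink only with the current reagents, remake them with fresh water and store them cold and dark. Check the raw absorbances, since blank subtraction can hide this.

If only the medium reacts, test each replaced stock at its working dilution, starting with nitrate, which can contain nitrite as an impurity or from microbial growth. Remake the culprit from another lot and filter sterilise it. If the source remains unclear, ion chromatography will show whether the nitrite is real, and fresh standards will expose a calibration error.

You can probably keep the experiment running. For an assay fault, reanalyse any stored samples. For a low background in the medium, report changes from time zero against the controls, but restart if it approaches millimolar levels, which can inhibit growth. Anaerobic hydrocarbon degradation can lag for months, so wait for hydrocarbon loss relative to sterile controls, together with nitrate consumption, before calling a bottle active.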